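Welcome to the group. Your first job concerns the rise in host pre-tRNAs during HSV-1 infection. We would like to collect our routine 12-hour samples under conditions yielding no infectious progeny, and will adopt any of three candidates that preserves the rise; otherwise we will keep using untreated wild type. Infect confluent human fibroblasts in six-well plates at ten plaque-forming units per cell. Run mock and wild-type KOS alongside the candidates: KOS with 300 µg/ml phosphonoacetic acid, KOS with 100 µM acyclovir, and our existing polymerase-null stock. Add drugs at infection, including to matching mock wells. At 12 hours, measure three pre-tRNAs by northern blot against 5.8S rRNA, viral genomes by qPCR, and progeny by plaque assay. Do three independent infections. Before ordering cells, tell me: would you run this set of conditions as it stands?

All three candidates stop viral DNA synthesis, so my first concern is that they could fail together if the rise needs genome replication or late proteins. That would limit a study of mechanism, but here I only need a usable collection condition, and there is a stated fallback. Immediate early and early expression continue under all three, so preserving the rise is plausible. Nor are they redundant in practice, since the drugs have different side effects and the mutant needs no drug. I see no reason to obtain another virus before trying what we have.

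Could the northern show a rise for the wrong reason, or conceal one? Precursor abundance reflects both synthesis and processing, so a drug could alter it independently of infection, but the matching mocks would reveal that. Changes in cell growth should be small in confluent fibroblasts. Host shutoff would undermine an mRNA reference, whereas 5.8S rRNA is stable over 12 hours. At ten plaque-forming units per cell, essentially every cell is infected from the start, so blocking spread will not dilute the signal. Untreated KOS shows the size of the rise in each experiment.

The qPCR counts incoming genomes as well as new ones, so I expect a signal even when inhibition works. Wild-type amplification by 12 hours should stand well above that, which is enough to show whether replication was suppressed.

The plaque assay needs more thought, because it counts any infectious particle, including leftover inoculum. At this multiplicity, residual KOS could make an effective drug look leaky. The null stock would escape that penalty on ordinary indicator cells, where it cannot form plaques, although any replication-competent contaminants would show up. Drug carried into the assay could suppress plaques, but dilution and replacing the inoculum with overlay should largely remove it. Leftover input is the risk that could change our choice, since the criterion is no progeny, and it is cheap to handle.

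Yes, I would run this set of conditions, and I am fairly confident it will settle the choice. I would give all wells a brief citrate wash after adsorption and titre a parallel well just afterwards, so that the 12-hour counts can be read against surviving input.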